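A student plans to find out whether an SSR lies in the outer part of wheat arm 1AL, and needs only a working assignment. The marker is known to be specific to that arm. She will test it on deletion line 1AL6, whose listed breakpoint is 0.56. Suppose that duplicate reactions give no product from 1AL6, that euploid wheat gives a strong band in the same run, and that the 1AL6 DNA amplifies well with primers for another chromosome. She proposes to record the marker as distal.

**1. Which result from this line would be unsafe to take at face value?**

A band would be unsafe as evidence of a proximal position. 1AL6 retains some markers from the distal 0.61–1.00 bin, so both proximal and distal markers can amplify in it. She would then need 1AL3 or linkage mapping to place the SSR.

**2. Does that problem affect her result?**

It does not, because her result is an absence. Extra retained sequence can supply a band, but it cannot take one away, whatever the reason it is there. The euploid shows that the primers work, and the control reaction shows that the 1AL6 DNA is usable. The line also keeps markers from both proximal bins, and its losses fall within the distal region missing from 1AL3.

**3. What should she record?**

The ordinary reading applies: a marker missing from the line lies in the material it has lost. That is enough for the working assignment she needs. She should enter the SSR as distal on 1AL, note that the call rests on absence from 1AL6, and proceed.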